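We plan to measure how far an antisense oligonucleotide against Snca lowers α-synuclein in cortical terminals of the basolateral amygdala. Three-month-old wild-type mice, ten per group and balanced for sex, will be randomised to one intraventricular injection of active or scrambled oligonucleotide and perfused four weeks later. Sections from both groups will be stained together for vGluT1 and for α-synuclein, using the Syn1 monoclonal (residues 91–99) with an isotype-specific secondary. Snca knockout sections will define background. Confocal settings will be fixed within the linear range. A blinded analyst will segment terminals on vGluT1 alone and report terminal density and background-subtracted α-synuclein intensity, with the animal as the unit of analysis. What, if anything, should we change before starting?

You are measuring a protein inside terminals while deliberately lowering it, so the first question is whether the treatment could change which terminals get counted. Segmenting on α-synuclein would discard the most depleted ones and understate the effect. You segment on vGluT1 alone, which avoids that, and terminal density should reveal any substantial loss of the marker.

Now consider the antibody. Syn1 recognises mouse α-synuclein, and although aggregation or cleavage can obscure an epitope, neither should matter much in young wild-type animals given no seeds. A mouse monoclonal on mouse tissue can bring background from endogenous immunoglobulin, but perfusion and the isotype-specific secondary reduce this. The knockout sections then measure what remains, including any cross-reactivity.

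Could the timing mislead you? Protein falls more slowly than its message, and terminals depend on supply from distant cell bodies. Four weeks is nevertheless a reasonable interval for a long-acting oligonucleotide, and ventricular delivery should reach the cortex. Your result will describe the reduction at that time, whether or not it is the maximum.

The injection itself could disturb the tissue, but the scrambled group shares both the procedure and the chemistry. Joint staining, fixed linear settings and blinding address the main measurement biases. Using the animal as the unit avoids treating thousands of terminals as independent, and ten per group should resolve a substantial knockdown.

That leaves the identity of the terminals. Some vGluT1 boutons in the basolateral amygdala come from the hippocampus or from local neurons, so the marker enriches for cortical input without proving origin. This affects how you describe the population, but it does not bias the comparison between groups or justify adding tracer surgery.

I would run the experiment as designed, describing the measured structures as vGluT1-positive terminals when you report it. I am confident that it will give a fair estimate of the reduction in their α-synuclein signal, although the size of that reduction is something only the experiment can tell you.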